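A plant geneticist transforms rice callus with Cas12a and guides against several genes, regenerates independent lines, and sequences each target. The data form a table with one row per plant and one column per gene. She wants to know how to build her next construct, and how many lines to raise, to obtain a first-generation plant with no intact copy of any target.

A row succeeds only if both alleles are edited in every column. Call the fraction of such rows f. All n independent lines fail with probability (1-f)^n. Holding this to 0.05 gives n ≥ ln(0.05)/ln(1-f), so f = 0.8 requires two lines and f = 0.1 requires 29.

Construct architecture strongly affects f. Because Cas12a processes arrays, one might deduce that a strongly transcribed compact array is enough. Yet with ribozymes only at its ends, such an array can leave most rice lines incomplete, even from its own ubiquitin promoter. Individual ribozymes also fall short when the guides share the nuclease's transcript. The cause is unknown, so f must be measured for the whole design.

To bring f near one at about four targets, combine both features. Give the guides their own strong Pol II promoter, and join them as tandem hammerhead-crRNA-HDV ribozyme units.

This rests on few guide sets, and results elsewhere are mixed. Check it by estimating f from at least 30 lines per design, using identical spacers.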